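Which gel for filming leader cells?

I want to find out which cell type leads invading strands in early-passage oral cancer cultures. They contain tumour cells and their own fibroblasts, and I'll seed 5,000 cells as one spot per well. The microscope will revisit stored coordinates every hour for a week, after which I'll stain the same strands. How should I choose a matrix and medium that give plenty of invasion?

Best answer. Tracking assumes that the ground stays still, and some of your cells are good at moving the ground. Give such cells a fibrous network and they can reel it in, carrying their neighbours along.

That is the trouble with the obvious choice, adding collagen I. Your fibroblasts contract it, probably by gripping through integrins, and can destroy the gel in about five days. Dragged cells could be scored as migrating, and the strands you filmed may be gone before you stain them. No safe collagen dose is established.

Use Matrigel alone at 4 mg/mL. Let a 30 µL base set for two hours, add another 10 µL, and inject your cells in 5 µL into its centre while it is still liquid. Ordinary serum medium gives little invasion in this gel, so feed with equal parts complete Endothelial Cell Growth Medium 2 and fibroblast-conditioned medium. Make the latter from cancer-associated fibroblasts at 80–90% confluence in DMEM/F12 with 10% serum, then spin it and filter at 0.22 µm.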